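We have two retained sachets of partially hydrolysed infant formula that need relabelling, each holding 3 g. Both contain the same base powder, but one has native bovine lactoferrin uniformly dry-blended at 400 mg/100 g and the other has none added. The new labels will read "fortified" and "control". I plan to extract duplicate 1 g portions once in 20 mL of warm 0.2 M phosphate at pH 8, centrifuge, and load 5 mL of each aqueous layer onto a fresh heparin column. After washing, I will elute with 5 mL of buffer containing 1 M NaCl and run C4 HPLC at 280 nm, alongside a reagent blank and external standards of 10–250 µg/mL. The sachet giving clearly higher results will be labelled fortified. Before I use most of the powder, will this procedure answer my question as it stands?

Your fortified powder contains 4 mg of lactoferrin per gram, so extraction into 20 mL gives roughly 200 µg/mL. Loading 5 mL puts about 1 mg on the column, and eluting in the same volume returns about 200 µg/mL at full recovery. That is within your standards and twenty times the lowest. A single extraction may leave some behind, and a small column may let some through, but even 10% recovery would give a measurable peak. You only need to rank two sachets.

The hydrolysis would matter if it had destroyed the lactoferrin, because both sachets could then look blank. Yours was dry-blended as native protein, so it missed the digestion and wet heating of the base, and the processing enzymes are normally heat-inactivated before drying. Warm phosphate at pH 8 is a mild extraction, and uniform blending makes a 1 g portion representative.

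Could the base's peptides crowd lactoferrin off the heparin or bury its peak? Lactoferrin remains strongly cationic at this pH and binds heparin tightly, whereas most milk peptides bind weakly in 0.2 M phosphate and will wash through. The 1 M salt is enough to release it, and C4 then separates it further from whatever else was retained. Your reagent blank will not show background from the formula, but both sachets contain the same base, so any surviving peptides or natural lactoferrin contribute equally to each. They cannot reverse the ranking and are very unlikely to obscure so large an addition. Fresh columns also prevent one extract from contaminating the next during cleanup.

Duplicates will show whether the gap between sachets exceeds the scatter of the procedure, and you will still have 1 g of each. A preliminary recovery trial would spend powder refining a number that your decision does not depend on.

Yes, I am confident this will answer your question, so run it as written. Expect both portions from one sachet to give a substantial peak at the standard's retention time, and label that sachet fortified.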